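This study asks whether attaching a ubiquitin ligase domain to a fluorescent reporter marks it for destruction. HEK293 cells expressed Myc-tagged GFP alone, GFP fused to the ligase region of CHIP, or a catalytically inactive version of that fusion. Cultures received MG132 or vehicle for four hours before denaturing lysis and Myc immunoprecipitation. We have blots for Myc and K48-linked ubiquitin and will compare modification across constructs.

These signals arise as ligases build ubiquitin chains and proteasomes remove the marked proteins. MG132 can backfire when a fused ZNF451 module drives SUMO2/3 modification, probably by depleting free SUMO. Such experiments call for omitting it, checking its effect because results vary between labs, and mutating both SUMO-interacting motifs for a reliably inactive control.

Our fusion transfers ubiquitin and needs no SUMO, so we will use the MG132 samples as usual. We will divide ubiquitin signal by Myc signal, compare constructs, and confirm accumulation against vehicle.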